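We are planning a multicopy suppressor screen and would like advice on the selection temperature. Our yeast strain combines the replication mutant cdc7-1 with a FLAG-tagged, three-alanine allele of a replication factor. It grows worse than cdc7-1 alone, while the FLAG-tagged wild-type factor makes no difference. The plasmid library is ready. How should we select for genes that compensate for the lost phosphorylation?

First establish that the substitutions alone cause the sickness. Your control misses effects requiring both FLAG and the alanines, so you could be selecting for rescue of a tag-dependent defect. Tagging can even reverse an interaction, although that evidence is partly unpublished and limited to net1-6cdk.

Transfer only the substitutions scarlessly into the native locus, sequence the whole gene through its stop codon, and recross. Spot independent doubles beside single-mutant siblings, below and above cdc7-1's limit. If enhancement persists, screen the untagged double where it fails but cdc7-1 grows. Otherwise, rethink the screen.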